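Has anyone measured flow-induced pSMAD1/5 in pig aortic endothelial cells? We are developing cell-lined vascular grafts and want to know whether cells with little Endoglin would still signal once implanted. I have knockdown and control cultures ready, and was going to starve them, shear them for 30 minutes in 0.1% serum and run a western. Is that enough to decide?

No. An implanted graft meets blood rich in BMP9, while your medium dilutes that ligand about a thousandfold, which can make Endoglin's help in capturing it seem indispensable. Skip starvation, use 20% serum throughout, static controls included, and harvest both cultures at 30 minutes and 24 hours. In HUVECs, knockdown weakens the early response in low serum, leaves it apparently intact in 20%, and increases pSMAD1/5 after a day in 20%. Pig cells may differ, so run your starved condition alongside, but base the decision on the serum-rich cultures.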